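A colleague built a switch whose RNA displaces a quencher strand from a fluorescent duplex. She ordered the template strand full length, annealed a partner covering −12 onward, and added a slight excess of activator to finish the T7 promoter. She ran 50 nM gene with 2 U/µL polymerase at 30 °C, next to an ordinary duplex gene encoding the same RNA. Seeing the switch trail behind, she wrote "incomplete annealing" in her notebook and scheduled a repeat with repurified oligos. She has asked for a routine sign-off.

Review: The delay does not establish an annealing fault. This construct has a non-template nick at −12, and even a fully assembled promoter of that kind can be expected to take around twice as long to respond. Cleaner oligos would reproduce the same nick.

The useful repeat reverses the layout. She should make the non-template strand a single piece, including an upstream docking arm, and shorten the template so that its 3′ end falls at −12. The activator then binds the arm and finishes the template strand. Her slight excess is adequate. Although this interrupts the strand being read, it should perform close to her ordinary duplex.

She should run both switches, that duplex and activator-free wells from one enzyme mix, comparing early slopes and half-response times before the reporter runs out. This check matters because the size of the effect is known only approximately, from indirect readouts. If the redesigned switch also trails badly, a native gel to examine assembly is warranted. The original is worth keeping for circuits that need a deliberate delay.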